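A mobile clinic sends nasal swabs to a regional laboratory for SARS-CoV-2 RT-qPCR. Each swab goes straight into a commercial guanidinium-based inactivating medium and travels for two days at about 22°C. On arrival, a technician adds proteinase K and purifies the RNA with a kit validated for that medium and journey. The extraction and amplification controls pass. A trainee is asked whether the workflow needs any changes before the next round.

Question 1. When does waiting until arrival to add proteinase K cause trouble?

It matters when swabs travel in a liquid that leaves nasal RNases active, such as plain water or Hanks-based medium. RNA can decay on the way, and staff have to open infectious tubes. In that setting, one can supply tubes already holding 0.4 mg/mL enzyme in water, which keeps for about two weeks, and heat them closed on return.

Question 2. Does that concern apply to this clinic?

It does not, because the swabs enter guanidinium medium at collection. This denatures proteins, including RNases, so the RNA is protected from the outset. The medium is also designed to inactivate virus before anyone removes the cap. Here the later digestion is simply part of extraction.

Question 3. What should the trainee recommend?

The laboratory should carry on as usual. It should observe the manufacturer's storage and handling limits, add proteinase K when the kit specifies, and interpret results with its normal controls. Purification stays in the workflow, since guanidinium would inhibit RT-qPCR.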